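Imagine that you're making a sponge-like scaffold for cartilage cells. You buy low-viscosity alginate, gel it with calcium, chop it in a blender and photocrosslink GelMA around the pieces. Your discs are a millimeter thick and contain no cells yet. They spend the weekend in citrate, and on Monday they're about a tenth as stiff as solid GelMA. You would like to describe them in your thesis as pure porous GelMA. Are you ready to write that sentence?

You aren't, because a disc can be that soft with alginate still inside. Think of spaghetti in a net. Citrate unsticks the strands by taking away calcium, but they still have to get through the mesh. Even low-viscosity alginate can run to 170 kilodaltons. As a free gel it dissolves in minutes, yet inside GelMA it can outlast your weekend.

So cut the spaghetti first. Stir the alginate in water at 20 milligrams per milliliter, covered, for three days at 80 degrees Celsius. You're aiming for about 16 kilodaltons. Dialyze with a 3.5 kilodalton cutoff so that you keep those short chains, freeze-dry, and make your particles from that. Now give your cell-free discs 48 hours in 55 millimolar sodium citrate in PBS at 37 degrees, and rinse.

Sixteen is no established threshold, and laboratories don't all get the same outcome, so look for yourself. Label the alginate with fluorescein, keep an unheated control, and image the middle of each disc before and after washing. If the middle stays bright, wash longer and check the chain length.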